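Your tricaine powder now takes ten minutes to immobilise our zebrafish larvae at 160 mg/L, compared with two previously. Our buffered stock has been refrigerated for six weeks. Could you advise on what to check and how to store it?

The likeliest cause is that the stock solution has lost potency, although six weeks in the fridge does not always cause this. Please make a fresh stock from the same powder and compare it with the old one at 160 mg/L, using five to ten sibling larvae each in the same medium at the same temperature. Measure the pH of both baths and time the loss of touch response. If the fresh solution works in about two minutes, discard the old stock.

If both are slow, check the following:

- The working solution should be at pH 7.0 to 7.5. Tricaine acidifies weakly buffered media such as E3 and is absorbed less well at low pH, so adjust with bicarbonate or Tris if needed.
- Confirm the dilution, which is 4 mL of a 4 mg/mL stock per 100 mL final volume. Medium carried over with the larvae can dilute a small bath considerably.
- Compare larval age and temperature with your earlier runs, as both affect the response.

To prepare the stock, dissolve 400 mg in about 95 mL of purified water, adjust to pH 7 with roughly 2 mL of 1 M Tris at pH 9, and make up to 100 mL. Wear gloves and weigh the powder in a fume hood. Freeze dated, single use aliquots at minus 20°C, protected from light, and mix well after thawing. As a cautious rule, keep thawed stock dark and refrigerated for no more than a week, and dilute it on the day. Discard anything discoloured or cloudy.

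Keep the powder tightly closed, dry and dark at the temperature on the label, letting a cold bottle warm up before opening to avoid condensation.

If fresh solution at the correct pH is still slow, try another lot and send us the lot number, expiry date, pH readings and timings. Meanwhile, avoid raising the dose to compensate, and do not rely on the suspect stock for euthanasia.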